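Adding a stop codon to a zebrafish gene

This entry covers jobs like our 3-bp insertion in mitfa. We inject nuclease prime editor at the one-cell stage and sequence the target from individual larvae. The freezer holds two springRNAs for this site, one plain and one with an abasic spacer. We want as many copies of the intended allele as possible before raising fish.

1. Order a pegRNA with a short homology arm. Expect several times more exact insertions than from either springRNA, probably because annealing sets the junction that end joining often spoils.
2. Follow the scaffold with about 13 nt of homology template, the insert's reverse complement, and a 10–13 nt primer-binding site. Template and binding site are reverse complements of the PAM strand just downstream and upstream of the cut, respectively. Longer extensions can do worse.
3. Inject end-protected synthetic guide with editor mRNA, and incubate at 32°C. At this insert size, mRNA performs like ribonucleoprotein but leaves fewer indels.
4. Sequence about ten embryos per design, separately, because this advice rests on few loci.
5. Pick the guide by yield, which is exact reads divided by all reads. Dividing by edited reads gives precision, which flatters the abasic guide. Its spacer suppresses scaffold copying, but in embryos those faulty alleles are not detectably replaced by exact ones.
6. Sequence each candidate founder's offspring, since embryo reads do not establish transmission.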